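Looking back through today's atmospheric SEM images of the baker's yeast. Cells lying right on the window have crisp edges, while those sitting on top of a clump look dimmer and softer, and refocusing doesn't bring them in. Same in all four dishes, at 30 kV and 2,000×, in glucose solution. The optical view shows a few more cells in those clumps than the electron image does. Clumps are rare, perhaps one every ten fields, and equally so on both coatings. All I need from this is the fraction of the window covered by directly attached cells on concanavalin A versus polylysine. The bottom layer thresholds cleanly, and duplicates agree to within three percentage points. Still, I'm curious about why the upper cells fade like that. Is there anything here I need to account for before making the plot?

No, you can go ahead and make the plot. The fading is normal for atmospheric SEM, and it works in your favor by separating attached cells from those above them.

The beam enters through the window and scatters as it travels through liquid and cells, so at 30 kV you only get a useful image from the first two or three micrometers. A yeast cell is around five micrometers across, so even one nestled between its neighbors in the second layer is near that limit. By then the beam has spread, which softens the edges, and fewer backscattered electrons return to the detector, which dims the cell. Refocusing can't undo scattering. Cells higher still disappear altogether, which is why the optical view shows a few more.

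Those upper cells aren't directly attached, so they don't belong in your measurement anyway. Your bottom layer thresholds cleanly, the duplicates agree, and the clumps are equally rare on both coatings. Use the same thresholding rule throughout, average the covered fraction across fields for each dish, and plot the two dishes per coating as individual points with their mean.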